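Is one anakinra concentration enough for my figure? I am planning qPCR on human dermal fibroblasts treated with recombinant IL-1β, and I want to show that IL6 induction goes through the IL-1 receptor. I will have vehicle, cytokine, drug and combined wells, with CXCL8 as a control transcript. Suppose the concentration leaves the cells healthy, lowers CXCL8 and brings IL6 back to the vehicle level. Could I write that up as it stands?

Yes, one concentration would be enough.

Dose becomes a worry when the control transcript falls, your gene stays up, and you want to conclude that your gene doesn't need the receptor. Human proximal tubular cells in culture are the known example: anakinra can knock their IL-1β mRNA down roughly tenfold while IL-1β goes on inducing Fas. With that pattern, you would need to demonstrate blockade of the gene itself before interpreting anything.

In your scenario, IL6 returns to the vehicle level. That is blockade of the very gene you care about, at a dose the cells tolerate, so you have no negative result to misread. A dose series would help if you wanted to estimate potency, but your claim doesn't call for one.

Analyze it normally. Normalize IL6 to a stable reference gene, express each condition relative to vehicle, and compare cytokine alone with cytokine plus anakinra using ΔCt values from independent cultures. Show all four conditions with the viability data, and state that IL-1β induces IL6 through the IL-1 receptor in your cells.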